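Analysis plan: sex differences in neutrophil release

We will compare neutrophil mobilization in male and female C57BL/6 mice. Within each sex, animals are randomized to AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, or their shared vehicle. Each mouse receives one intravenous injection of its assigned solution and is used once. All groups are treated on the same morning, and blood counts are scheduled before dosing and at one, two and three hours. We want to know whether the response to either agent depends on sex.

Mobilization counts reflect both the agents an animal receives and how closely together it receives them. AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can be rapidly fatal when they enter the same mouse simultaneously, which is why combination experiments give AMD3100 20 minutes ahead. Support for that hazard is sparse and varies between laboratories, so anyone combining them should check tolerance in a small, closely watched pilot.

Here, each mouse receives only one solution. No animal is exposed to both agents, and treating different mice on the same morning creates no interaction. The ordinary single-injection design therefore stands, with no waiting period or second vehicle injection.

1. Collect a small baseline sample from each mouse, keeping the total for all bleeds within the approved volume.
2. Inject the assigned solution in an order balanced across sex and treatment. Record that injection as time zero, and apply routine welfare monitoring.
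3. Sample at one, two and three hours, and obtain absolute neutrophil counts with the operator blinded to group. Choose starting dilutions for a rise of roughly eightfold with either agent, and adjust if samples fall outside the counting range.
4. Calculate fold mobilization as the absolute count at each time divided by the same mouse's baseline. Tabulate absolute counts as well, since a lower baseline in one sex would inflate its fold change.
5. Model log counts with sex, treatment, categorical time and their interactions, including a random intercept for mouse. Inspect the residuals.
6. For each agent, estimate the change from baseline relative to vehicle, and compare that change between the sexes. Report ratios with 95% confidence intervals, allowing for multiple comparisons.

Conclusions will rest on those direct comparisons between males and females and will apply to each agent given alone.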